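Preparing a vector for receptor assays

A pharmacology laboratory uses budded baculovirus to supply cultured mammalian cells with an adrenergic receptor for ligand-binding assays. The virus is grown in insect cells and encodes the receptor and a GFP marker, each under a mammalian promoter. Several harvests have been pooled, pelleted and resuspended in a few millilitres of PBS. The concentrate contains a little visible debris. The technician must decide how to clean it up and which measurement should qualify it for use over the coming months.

Filter the concentrate in the ordinary way and qualify it by its transducing titre.

That advice would be wrong for a vector carrying free protein, made in the insect host and enclosed between nucleocapsid and envelope. Filtering such a vector after concentration can remove much of its protein-delivering activity with little effect on titre, possibly because the loose envelope shears. Those preparations are filtered only while dilute. Here, both inserts have mammalian promoters, and the receptor is synthesised in the assay cells. The useful payload is the genome, whose delivery withstands filtration and is exactly what a reporter titre measures.

The procedure is as follows.

1. Remove the debris at 4,000 × g for 10 minutes so that it does not block the membrane.
2. In a safety cabinet, pass the supernatant through a sterile 0.45 µm PVDF filter.
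3. Dispense into sterile tubes. Hold working aliquots at 4 °C for no more than two weeks, and freeze the remainder at −80 °C with 5% glycerol.
4. Incubate a sample in antibiotic-free medium, since some contaminants can pass this filter. Replace the batch if anything grows.
5. Thaw an aliquot, apply a dilution series to a known number of HEK293T cells, and centrifuge the plate at 600 × g for 30 minutes.
6. Count GFP-positive cells by flow cytometry after 24 hours.
7. Calculate transducing units per mL as 0.1 × N/V, where N is the number of cells and V is the volume of original stock, in mL, that turns 10% of them green.

Use this titre to set a consistent dose per cell, and confirm receptor expression with the usual binding controls. An assay for protein carried in by the particles is unnecessary, because the experiment does not depend on any.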